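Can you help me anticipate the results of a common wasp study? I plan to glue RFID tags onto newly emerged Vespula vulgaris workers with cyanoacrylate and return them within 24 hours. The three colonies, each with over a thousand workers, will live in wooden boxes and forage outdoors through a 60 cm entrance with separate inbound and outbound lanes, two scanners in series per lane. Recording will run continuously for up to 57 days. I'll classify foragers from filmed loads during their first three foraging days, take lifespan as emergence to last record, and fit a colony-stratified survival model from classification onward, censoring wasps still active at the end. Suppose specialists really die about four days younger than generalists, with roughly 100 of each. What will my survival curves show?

Let's draw one wasp's timeline: emergence, first foraging, classification, last scan and death. We observe the last scan, so our first question is how long she might live beyond it. She could slip past the readers, but each round trip offers four chances of detection. Even with a pessimistic 20% miss rate per scanner, roughly independent misses would hide fewer than one round trip in 500. An active forager will not vanish for days that way.

She could also retire inside the nest. However, established foragers generally keep working until close to death, and many die outside. A short unrecorded tail in both groups shifts both curves slightly earlier. To erase our difference, specialists would have to survive unseen about four days longer than generalists on average, and nothing here suggests such a large asymmetry.

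Now we look at the start of the timeline. If classification used lifetime loads, longer-lived wasps would have more chances to become generalists. Our fixed three-day window, with follow-up beginning afterward, avoids that, although our conclusions apply only to wasps surviving the window. Time since classification also differs from age, so a difference in age at first foraging would alter the gap on that axis. We have emergence dates, so we can use age as the time scale, with each wasp entering at classification.

We should therefore see the specialist curve fall earlier, with a separation of about four days and a colony-stratified hazard ratio above one. If lifespans have a standard deviation of roughly a week, 100 wasps per group gives a standard error near one day, so an observed gap of roughly two to six days would be unsurprising, provided most die before recording ends. Absolute lifespans will be slightly short, but the specialist disadvantage should show.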